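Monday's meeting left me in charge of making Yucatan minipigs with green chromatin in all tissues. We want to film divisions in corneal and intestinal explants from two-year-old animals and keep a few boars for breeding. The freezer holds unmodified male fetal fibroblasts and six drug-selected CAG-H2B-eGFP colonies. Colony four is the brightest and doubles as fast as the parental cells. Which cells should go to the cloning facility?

I am going back to the unmodified cells. Colony four could yield lively newborns that become lame and ataxic from axonal degeneration at three to five months. Histone fusion overload is the best guess at why. With no known safe threshold, I cannot simply trust a dimmer CAG colony either.

A heterozygous ACTB knock-in is roughly half as bright, shows chromosomes clearly and is compatible with healthy breeding adults. Here is my bench plan.

1. I will assemble a circular donor with 1 kb homology arms around an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP. I will leave out any promoter, polyadenylation signal, resistance gene or intact guide target.
2. I will direct Cas9 to the ACTB 3′ untranslated region, leaving the coding region, stop codon and native polyadenylation signal untouched.
3. Four days later I will sort, expecting around 2% positives, and grow single cells.
4. I will send uniformly fluorescent colonies once primers beyond the arms confirm both junctions and an unedited allele.

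Before enlarging the herd, I will follow both generations' gait well past five months and compare GFP with DAPI in frozen cornea and gut.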